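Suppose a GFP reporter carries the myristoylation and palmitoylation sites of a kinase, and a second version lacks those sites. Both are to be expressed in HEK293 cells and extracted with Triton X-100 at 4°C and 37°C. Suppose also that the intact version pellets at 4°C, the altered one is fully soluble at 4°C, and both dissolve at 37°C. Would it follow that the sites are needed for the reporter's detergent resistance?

Keep the two usual temperatures and accept that inference. Each extraction reports whether a protein has dissolved by that temperature. A cold pellet and a warm supernatant therefore place the transition somewhere between 4°C and 37°C. Two samples sharing that pattern can still have different transitions, which is why they need an intermediate extraction, such as 20°C. Here, the altered reporter dissolves by 4°C and the intact one only above it, so the cold extraction already separates them. Conclude that the acylation sites are required for detergent resistance.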